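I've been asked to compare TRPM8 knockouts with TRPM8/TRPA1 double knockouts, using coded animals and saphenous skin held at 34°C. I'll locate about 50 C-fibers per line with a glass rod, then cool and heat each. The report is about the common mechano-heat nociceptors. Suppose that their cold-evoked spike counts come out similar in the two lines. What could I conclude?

People will ask about biased spike sorting, but the coding keeps me ignorant of genotype. My own hesitation is over declaring two groups alike from limited samples, since a difference confined to an uncommon subgroup may never get sampled. That is probably how rod searches overlook the occasional powerful cold fiber and make whole genotypes seem equivalent.

For that to mislead me, though, my claim would have to extend to uncommon fibers. This report concerns an abundant type, which the rod finds readily and which should fill much of each sample. A mechanical search is sufficient for that.

I'll proceed as planned, cooling every unit and reporting the difference with an interval that allows for grouping by animal. If it is narrow and includes zero, I can conclude that also deleting TRPA1 has little effect on cold-evoked firing in ordinary mechano-heat nociceptors.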